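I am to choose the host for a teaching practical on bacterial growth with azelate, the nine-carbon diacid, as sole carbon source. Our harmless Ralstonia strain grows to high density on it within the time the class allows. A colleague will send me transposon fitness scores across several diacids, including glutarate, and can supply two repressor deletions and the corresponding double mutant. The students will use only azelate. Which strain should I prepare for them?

I should prepare the wild type. It already does what the class needs on the only substrate they will use.

Combining repressor deletions becomes worth testing when a pool is selected on something its parent cannot use. Most mutants then fail to grow, so a poor grower can earn an enormous relative score. In one Ralstonia strain on glutarate, deleting the top repressor gives very little growth, and robust growth comes from also deleting a weakly enriched repressor whose loss alone gives none. If I needed growth on such a substrate, I would test the top deletion and, if it grew poorly, compare a double with both singles.

Azelate puts me in a different position, because my parent grows well on it. That same double gives no clear benefit on the eight- and nine-carbon diacids its parent already uses well. Large glutarate scores in my colleague's table would give me no reason to switch hosts for azelate. I'll decline the mutants and streak out the parent for the practical.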